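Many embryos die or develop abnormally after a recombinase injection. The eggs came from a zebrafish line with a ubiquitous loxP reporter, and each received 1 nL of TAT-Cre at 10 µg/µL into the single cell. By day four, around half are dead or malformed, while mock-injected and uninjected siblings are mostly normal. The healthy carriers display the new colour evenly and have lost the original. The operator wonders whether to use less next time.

Yes, treat this as ordinary dose toxicity and dilute the protein.

Cutting back causes trouble when TAT-Cre is already near or below 1 ng per embryo, as happens when people borrow amounts from mRNA work. Around 0.5 ng leaves mostly mosaics, and 100 pg gives no visible switching. Here, 1 nL at 10 µg/µL delivered 10 ng, and the survivors are completely converted, so enzyme is clearly not in short supply. The healthier mock-injected siblings also argue against needle damage or poor eggs.

On the morning of the next session, mix one part stock with nine parts ultrapure water on ice, and inject 1 nL as before. The resulting 1 ng should bring health back to about the control level, with roughly two thirds of carriers both healthy and fully switched. Do not dilute further.

Score again on day four with the same controls, and go up to 2 ng if mosaics predominate. Lots may differ, and the point where harm begins is uncertain, so trying 0.5, 1, 2 and 5 ng will locate the best yield if needed.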